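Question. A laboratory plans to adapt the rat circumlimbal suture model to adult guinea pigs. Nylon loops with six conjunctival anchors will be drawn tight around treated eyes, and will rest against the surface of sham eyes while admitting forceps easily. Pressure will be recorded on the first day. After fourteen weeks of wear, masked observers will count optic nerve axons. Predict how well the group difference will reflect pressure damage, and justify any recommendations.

Model answer. The only control receives a milder form of the treatment itself. If that form is active, both groups move in the same direction and their difference understates the effect. Something comparable happens in infected cell cultures, where simply renewing the medium dampens histone methylation, possibly by restoring cofactors, and leaves a test compound less to suppress.

The candidate here is the resting loop. In rats, adults included, this fit can produce sustained hypertension within three to five weeks despite normal early readings, apparently through tightening. Should guinea pigs respond similarly, shams could lose axons too, and the species might wrongly be judged resistant to pressure. That remains a suspicion, and first-day readings cannot test it.

Forceps clearance should not be accepted as proof of an inert sham. I would tie shams with obvious gaps above the conjunctiva, and pilot them beside flat-sutured and untouched animals for five weeks or longer. A rise confined to flat loops would confirm the concern. The main experiment should copy photographed loops that stay normotensive, continue weekly awake pressures to the end, and require, for example, 80% of sham readings below a cutoff chosen in advance from guinea pig baselines.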